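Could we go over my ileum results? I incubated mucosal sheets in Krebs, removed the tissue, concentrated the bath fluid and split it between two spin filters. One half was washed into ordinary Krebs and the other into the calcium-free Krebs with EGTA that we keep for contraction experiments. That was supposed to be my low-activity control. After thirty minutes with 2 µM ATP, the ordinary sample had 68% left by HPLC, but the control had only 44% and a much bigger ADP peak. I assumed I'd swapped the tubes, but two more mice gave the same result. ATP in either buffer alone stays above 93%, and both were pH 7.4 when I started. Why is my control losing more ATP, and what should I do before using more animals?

Your control probably still supports enzyme activity, because EGTA removes calcium but leaves most of the magnesium free. With released nucleotidases, this can speed ATP breakdown while blocking ADP breakdown, which would explain both the extra loss and the big ADP peak. This doesn't hold in every preparation, so check each step in ileum. EGTA could also be removing an inhibitory trace metal such as zinc.

Use leftover concentrate if you have any. Exchange it as one batch into calcium-free, HEPES-buffered saline with your usual magnesium and glucose, then split it, which removes unequal filter recovery and pH drift. Compare these at 0, 10 and 30 minutes:

1. Run normal calcium, no addition and EGTA. If omitting calcium is enough to speed the loss, calcium is the likely inhibitor. If EGTA is needed, suspect a trace metal or residual calcium.
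2. Repeat those with 2 µM ADP as the substrate to see whether its breakdown needs calcium. AMP formation from ATP won't tell you, since ENPP enzymes can bypass ADP.
3. Add 5 mM EDTA at pH 7.4. This binds magnesium too and should largely stop ATP loss.
4. Run EGTA in a portion washed free of glucose. Protection points to hexokinase from damaged cells, which also converts ATP to ADP.
5. Heat a portion at 95 °C for ten minutes. It should match buffer alone.

For future mice, use magnesium-free, calcium-free buffer with EDTA as the control, or heated sample if activity persists. Keep your three existing results, as they may show real cation regulation.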